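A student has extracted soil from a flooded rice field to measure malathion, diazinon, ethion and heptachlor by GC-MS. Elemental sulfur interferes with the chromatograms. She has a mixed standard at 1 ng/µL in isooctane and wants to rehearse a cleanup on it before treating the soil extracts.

**1. Do warnings about pesticide degradation rule out copper?**

No, they concern fine powder. Coarse granules are overall at least as mild as tetrabutylammonium sulfite.

**2. What should she do?**

She should activate 10–40 mesh granules with concentrated hydrochloric acid, triple-rinse successively with ultrapure water, methanol and dichloromethane, add them until discoloration stops, and refrigerate overnight.

**3. How much pesticide should survive?**

Roughly 85–90% of each should remain in her standard. Evidence beyond solvent is lacking, so she must also test a spiked soil extract.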